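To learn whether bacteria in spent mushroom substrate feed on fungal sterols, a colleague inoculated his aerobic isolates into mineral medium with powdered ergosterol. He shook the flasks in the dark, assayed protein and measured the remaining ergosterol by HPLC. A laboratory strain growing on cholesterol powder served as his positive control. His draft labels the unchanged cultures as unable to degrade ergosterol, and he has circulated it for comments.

Retest every negative isolate with methyl-β-cyclodextrin and, separately, with tyloxapol, beside a repeat without any carrier. A capable bacterium can leave powder untouched, and it may respond to just one of these additives. The cholesterol control offers no assurance, because suitable delivery varies with both organism and steroid and cannot be read from water solubility. Experience here rests on a few actinobacteria using cholesterol or testosterone, so the parallel flasks are also the way to learn whether ergosterol is affected.

The repeat should proceed as follows.

1. Find carrier levels that allow each isolate to grow on a substrate it normally uses. Begin within 0.5–1.5% for cyclodextrin and 0.05–0.5% for tyloxapol.
2. Prepare the three versions of mineral medium with 0.5–1 mM ergosterol. If space is short, run them in succession, carrying every negative forward.
3. For each version, include inoculated medium lacking ergosterol and uninoculated medium containing it. These account for growth on the carrier and for chemical loss of the sterol.
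4. Calculate net growth as protein with ergosterol minus protein without it.
5. Extract whole cultures so that sterol stuck to cells is recovered. Calculate the fraction removed as 1 − (ergosterol in culture ÷ ergosterol in uninoculated control), and look for metabolite peaks.
6. Give isolates that remain negative an additional organic substrate they can grow on, again in all three versions. Do not exclude any merely because an expected gene cluster is missing.
7. Record the conditions with each outcome, distinguishing growth on ergosterol alone, complete removal without demonstrated growth on it, and conversion to accumulating products. Sole-carbon use requires net growth and removal together without extra substrate, and one reproducibly successful delivery is sufficient.

Some isolates may stay negative, since no carrier makes up for absent enzymes. For those, the draft should say that ergosterol metabolism was not detected in the media tested.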